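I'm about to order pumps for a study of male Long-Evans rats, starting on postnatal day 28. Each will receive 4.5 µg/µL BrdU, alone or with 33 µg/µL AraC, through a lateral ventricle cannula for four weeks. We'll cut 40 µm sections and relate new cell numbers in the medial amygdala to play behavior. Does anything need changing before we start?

Your plan assumes that dosing a fluid also doses tissue lying well away from it. Molecules that leave a fluid space can be taken up or carried off along the way, so nearby cells get plenty while distant ones get almost none. Your progenitors are likely to be among the distant ones. You would see little labeling even in controls, and would have no way of telling whether AraC had done anything to the cells you hope to link with play.

That recipe suits periventricular nuclei. It appears neither to label nor to suppress new cells in the rat medial amygdala, even in four weeks, probably because both drugs are cleared en route.

So yes, change it. Give every rat BrdU intraperitoneally once daily, choosing the lowest dose within 50–200 mg/kg that yields reliable counts without slowing growth. That repairs only the labeling. Run a small AraC versus vehicle comparison next, with the anteroventral periventricular nucleus as a positive control, and hold the full pump order until you have demonstrated knockdown in the amygdala itself.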